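The lamps in an MRI room can be dark and still add radio noise to a weak deuterium signal, probably because their power supplies remain energised. Comparing lights on with lights off then reveals little. The proper reference is the circuit isolated at its breaker.

In mice, a genetic label meant to require doxycycline can appear in mammary cells during pregnancy without the drug, probably through promoter leak. Those cells are then assigned the wrong ancestors. In each case, an untested off state is counted as zero.

**Exercise**

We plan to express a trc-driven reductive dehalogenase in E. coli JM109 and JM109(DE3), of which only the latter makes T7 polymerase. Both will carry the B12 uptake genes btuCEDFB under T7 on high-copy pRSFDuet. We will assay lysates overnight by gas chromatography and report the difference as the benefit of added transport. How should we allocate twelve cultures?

**Solution**

Replication cannot repair a reference that is partly on. Even faint activity matters when its source is abundant or its effects accumulate. Omitting the polymerase is like using the wall switch or withholding doxycycline, since JM109 still holds many copies of the genes. If both strains make extra transporter, its benefit will be underestimated. Here there is a further difficulty, because changing the host may itself change activity.

In DH5α, which also lacks T7 polymerase, this helper can roughly double cobalt loading and activity, possibly through background transcription. For JM109 that is a suspicion to test. Assign three independent cultures to each of four groups, so that each host has both the helper and its empty vector. Give all 1 µM hydroxocobalamin, and compare product per amount of cells within each host. For routine production meanwhile, start with trc in DH5α, which can beat BL21(DE3) even unaided, and include the helper.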